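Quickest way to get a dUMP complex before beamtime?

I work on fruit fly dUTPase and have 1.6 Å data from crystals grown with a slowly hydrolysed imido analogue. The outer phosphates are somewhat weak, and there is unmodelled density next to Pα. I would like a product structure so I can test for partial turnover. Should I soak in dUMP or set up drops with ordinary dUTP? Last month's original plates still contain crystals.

Phosphate produced by in-line attack starts out inverted, with its new oxygen along the attack axis, and in analogue co-crystals it can stay that way without any ordered metal or leaving group. Both routes you propose can give a relaxed phosphate instead. Your extra density would then go unexplained and could be mistaken for a pentacovalent species.

So mount crystals from last month's plates, keeping analogue out of the cryoprotectant. A drop assay will indicate progress (95% conversion takes roughly 3/k for first-order rate constant k), but the maps decide. Refine without ligand, confirm that Pβ and Pγ are gone, and build the remaining monophosphate from omit density in several crystals.

Pair that model, at occupancy 1 − q, with substrate at q. Keep each tetrahedral and let the outer phosphates set q. Partial turnover should also weaken the attacking water and inflate leaving-group B-factors at full occupancy.

Bring a dUMP soak for comparison and see which pose puts oxygen in your peak. This advice rests on one enzyme, and your product could have relaxed or left by now.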